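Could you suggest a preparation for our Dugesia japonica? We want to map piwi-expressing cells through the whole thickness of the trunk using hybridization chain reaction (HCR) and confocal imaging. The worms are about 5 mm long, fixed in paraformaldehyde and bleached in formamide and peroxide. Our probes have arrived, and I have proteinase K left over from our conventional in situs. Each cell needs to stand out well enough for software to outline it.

Start by soaking the bleached worms in DEEP-Clear S1 for 30 minutes at 37°C. In Schmidtea, this both labels the interior and brightens individual cells, whereas proteinase K mostly aids penetration and contributes nothing on top of S1. Wash out probes at room temperature, which should give about triple the signal of 37°C washes. Mount in ProLong Glass, since Scale S4 wipes out HCR fluorescence.

The evidence comes from small animals of another species, so run digested and untreated Dugesia alongside, comparing single deep planes at identical settings. Include irradiated worms, because cooler washes are less stringent.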